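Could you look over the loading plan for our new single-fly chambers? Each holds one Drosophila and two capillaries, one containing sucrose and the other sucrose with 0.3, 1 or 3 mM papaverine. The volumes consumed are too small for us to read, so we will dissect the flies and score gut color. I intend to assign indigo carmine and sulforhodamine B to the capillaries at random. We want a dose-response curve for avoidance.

Randomize the capillary positions, but fix the dyes. Papaverine can make indigo carmine harder to see over time, hiding meals from a blue papaverine capillary. Your curve would then show too much avoidance and too few feeders.

1. At every dose, load papaverine with 0.5 mg/mL sulforhodamine B and plain sucrose with 0.25 mg/mL indigo carmine.
2. Include chambers offering red and blue sucrose alone, since fixed colors do not cancel dye preference.
3. Hold each dye solution with and without 3 mM papaverine for your entire storage and feeding time, comparing colors at the start and end. The fading was seen qualitatively in agarose, so its extent in liquid is uncertain.
4. Offer each dyed food alone and dissect to confirm detection. Read faint guts alongside the fly-free solutions, because they may simply reflect small meals.
5. For each set of chambers at one dose, calculate (red − blue)/(red + blue + purple). Negative values indicate avoidance. Report the fraction of flies with colored guts separately, requiring at least half.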